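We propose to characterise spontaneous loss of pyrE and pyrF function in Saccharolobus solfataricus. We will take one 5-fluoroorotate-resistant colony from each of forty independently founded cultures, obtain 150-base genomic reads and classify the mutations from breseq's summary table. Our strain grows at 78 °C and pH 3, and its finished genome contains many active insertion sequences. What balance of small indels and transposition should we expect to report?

Review. Jackpots of sibling mutants often distort such spectra, but taking one colony per independent culture prevents that.

My concern is that the two classes aren't equally visible to the method. A small change fits inside a read, while a long, multicopy one has to be pieced together from its boundaries, its interior being indistinguishable from other copies. When that reconstruction is incomplete, the large event can be filed as a small one.

In Halobacterium, and probably for this reason, breseq can represent an element insertion solely by the bases duplicated at its target, for example "(8 bp)1→2". Your organism also has multicopy elements that duplicate their targets, so I suspect the table will lean towards small indels. You might then credit polymerase errors at high temperature with mutations made by transposition. The true balance can't be forecast, and whether your software version and annotation have this problem needs testing.

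Please list every short sequence that goes from one copy to two, and compare its length with the target duplications of your own IS families. The Halobacterium range of about 8–11 bp may not transfer. Where lengths are unknown, look for sizes recurring at unrelated sites. Treat matches as probable kilobase-scale insertions, and inspect clipped reads and mates for element ends. With only two genes involved, it is also practical to amplify every flagged allele beside the parent, using unique flanking primers and extension for several kilobases. An insertion should enlarge the product by about an element's length, while a tandem duplication should leave it almost unchanged. Sequence both ends of the enlarged products, and calculate the proportions from the corrected assignments.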